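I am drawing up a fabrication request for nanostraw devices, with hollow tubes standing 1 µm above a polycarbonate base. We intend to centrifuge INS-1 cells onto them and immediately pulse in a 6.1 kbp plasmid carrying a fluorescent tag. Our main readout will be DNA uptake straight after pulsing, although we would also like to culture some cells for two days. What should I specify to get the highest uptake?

Plasmid uptake by freshly spun INS-1 cells depends on the floor between the straws, even though the DNA travels through the tubes. Alumina straws on an alumina floor deliver more than those on exposed polycarbonate, so the spin alone won't get the best from your design. Straws with a coated floor also leave fewer cells at 48 hours than plastic-floored straws or flat alumina nanopores, so count the cells you culture. Since immediate uptake is your priority, specify 1 µm alumina straws with the whole floor coated in alumina by atomic layer deposition.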